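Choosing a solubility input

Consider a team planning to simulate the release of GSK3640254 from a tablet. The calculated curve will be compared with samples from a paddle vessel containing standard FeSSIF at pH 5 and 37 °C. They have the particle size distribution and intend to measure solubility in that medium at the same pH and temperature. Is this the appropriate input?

Standard media cause trouble when this drug's intestinal absorption is being predicted. They omit oleic acid, which roughly halves its fasted solubility, and partition coefficients fitted to them overstate fasted exposure and understate the food effect. That task calls for media containing oleic acid and cholesterol.

Here, however, the model represents a vessel of standard FeSSIF. Adding those lipids would describe a liquid the tablet never meets. The team should equilibrate excess drug in standard FeSSIF at pH 5 for 24 hours at 37 °C, assay the dissolved concentration, and enter that value.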